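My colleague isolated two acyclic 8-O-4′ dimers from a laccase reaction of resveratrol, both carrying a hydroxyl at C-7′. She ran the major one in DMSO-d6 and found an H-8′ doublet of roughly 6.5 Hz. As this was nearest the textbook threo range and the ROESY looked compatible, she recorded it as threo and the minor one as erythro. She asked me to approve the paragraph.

Those labels could be backwards, because erythro would have given essentially the same doublet in DMSO. Neither coupling nor ROE discriminates there, even when an ether replaces the hydroxyl. I would ask her for matched carbon spectra of both compounds, with C-7′ and C-8′ identified by HSQC and HMBC. Whichever has both resonances higher by about 0.5–1 ppm is probably threo. Since the precedent is slim, she should also run both in acetone-d6, looking for about 7 Hz in threo against nearly 6 Hz in erythro. I would approve once both criteria agree.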